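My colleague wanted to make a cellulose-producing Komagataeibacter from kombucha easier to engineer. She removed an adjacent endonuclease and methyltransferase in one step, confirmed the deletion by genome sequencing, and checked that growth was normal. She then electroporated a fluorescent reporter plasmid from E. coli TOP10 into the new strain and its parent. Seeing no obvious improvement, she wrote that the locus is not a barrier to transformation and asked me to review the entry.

A transformation count reflects all of a cell's barriers together, and deleting a methyltransferase can change which ones are expressed. Her deletion may have removed one barrier while releasing a Type IV nuclease that cuts Dcm-methylated TOP10 plasmid. Sequencing and growth would look normal, since no extra mutation is required and the chromosome lacks the target mark. Whether this happens in her isolate is unknown. For now, the entry should say that net transformation was unchanged and the locus's contribution is unresolved.

My main request is a strain lacking only endonuclease activity. Its transformants per microgram divided by the parent's, with unprotected plasmid, gives fold restriction. Her conclusion holds only if the interval, calculated on logs, sits tightly around one.

She should also isolate the reporter from TOP10, the parent and her deletion strain, then test each preparation in all three recipients. If the deletion strain accepts its own plasmid far better than the parent's, she should suspect a replacement barrier. Expressing the methyltransferase during competent-cell growth should then improve transformation with methylated DNA relative to empty vector, while leaving that with its own DNA unchanged.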